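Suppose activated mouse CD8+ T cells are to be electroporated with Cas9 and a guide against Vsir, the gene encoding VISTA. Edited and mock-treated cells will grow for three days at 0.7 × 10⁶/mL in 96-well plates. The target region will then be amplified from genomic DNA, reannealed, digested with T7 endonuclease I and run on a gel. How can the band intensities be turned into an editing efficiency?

Begin with what produces the signal. Antibody staining needs surface VISTA, which these cells lose within a day of being thinned below roughly 3 × 10⁶/mL in such plates. Mock cells could then resemble knockouts. Here the bands come from DNA, whose sequence is unaffected by dilution, so the standard derivation applies.

Let p be the fraction of alleles with an indel. After melting and random reannealing, the probability that both strands of a duplex are unedited is (1 − p)². If indels are diverse, nearly every other duplex contains a mismatch and can be cut. The cleaved fraction is therefore f = 1 − (1 − p)².

Measure the background-subtracted intensity of the intact band, a, and of the two products, b and c. Then:

f = (b + c)/(a + b + c)

Editing (%) = 100 × [1 − √(1 − f)]

Missed mismatches and pairing between identical indels tend to make this an underestimate. Keep the planned culture density, check the mock lane for background cleavage, and apply the formula.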